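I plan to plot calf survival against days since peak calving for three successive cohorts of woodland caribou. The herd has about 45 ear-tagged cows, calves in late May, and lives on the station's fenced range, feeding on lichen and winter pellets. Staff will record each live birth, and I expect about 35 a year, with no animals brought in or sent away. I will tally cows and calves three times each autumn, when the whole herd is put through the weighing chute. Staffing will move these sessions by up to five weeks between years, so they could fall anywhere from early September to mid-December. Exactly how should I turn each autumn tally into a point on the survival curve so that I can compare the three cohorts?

What do I want each point to mean? It should be the fraction of a cohort's live-born calves still alive on that day, which suggests dividing calves counted by births recorded.

Would calves per cow be better? No, because that ratio also changes with birth rate and cow deaths. It is a substitute for when births are unknown, and here they are recorded.

Could a missing calf be alive elsewhere? The range is fenced, nothing is transferred, and the whole herd passes through the chute, so I can treat absence as death. Could I mistake yearlings for calves? That is unlikely when animals under seven months old are seen closely and weighed. Would early deaths escape the calculation? They are included, since every live birth enters the denominator.

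Do the shifting dates spoil the comparison? They would if I compared first sessions as though the calves were equally old. Using actual elapsed days removes that problem, although I cannot recover the shape of the curve over summer or extend it beyond a cohort's last tally.

So what would I plot? For each cohort, I would define peak calving as its median birth date. Each tally's horizontal position is the session date minus that date, and its height is calves counted divided by that year's total live births. For illustration, with a peak on 28 May, 35 births and 28 calves on 30 September, the point falls at 3 + 30 + 31 + 31 + 30 = 125 days and 28/35 = 0.80. I would join each cohort's three points and compare cohorts where their day ranges overlap.

How sure am I? I am confident this gives each cohort's actual survival, and I expect flat or gently falling autumn lines. One calf shifts a point by 100/35, about three percentage points, so small gaps will say little about underlying differences between years.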